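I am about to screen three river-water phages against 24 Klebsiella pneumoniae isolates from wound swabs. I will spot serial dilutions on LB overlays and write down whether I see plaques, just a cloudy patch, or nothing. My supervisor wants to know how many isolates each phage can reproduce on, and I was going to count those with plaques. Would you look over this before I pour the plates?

Add a liquid test for every pair that gives a cloudy patch without plaques. Most will show no amplification, but some clinical K. pneumoniae like this do raise the titre in broth, and your count would miss them.

Add 0.1 phage per cell to exponential-phase LB cultures and take a starting titre. Alongside, run phage without cells, phage with its propagation strain, and uninfected isolate. Shake at 110 rpm for 24 hours at 37 °C, remove the cells, and titrate on the propagation strain. Redo the run if the propagation control does not amplify, and identify the progeny before scoring if the uninfected isolate yields plaques.

I would accept a rise, even one under tenfold, that recurs in independent repeats and exceeds both titration error and any cell-free change. It will not tell you whether the bulk stock grew, a variant was enriched or a prophage emerged.

Give your supervisor the plaque-forming hosts and a separate count labelled "amplifies in broth". Leave out the remaining cloudy pairs as showing no detected amplification under these conditions.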